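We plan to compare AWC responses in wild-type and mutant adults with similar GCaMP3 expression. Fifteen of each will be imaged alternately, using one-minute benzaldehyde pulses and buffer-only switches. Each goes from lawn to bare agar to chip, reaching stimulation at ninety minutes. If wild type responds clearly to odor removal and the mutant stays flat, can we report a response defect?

A flat trace raises the question of what the animals were doing beforehand, since physiological states linger into a test. Even wild-type AWC can appear silent straight after feeding. Labs differ on this unexplained effect, so check it whenever you image fed worms.

To explain your difference, however, the mutants would need to have left food more recently. Both groups get the same ninety minutes, and responding wild types would show that this interval and the odor delivery are adequate.

So yes, report an impaired AWC calcium response under these conditions. Plot individual peaks and means beside the buffer controls you already plan.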